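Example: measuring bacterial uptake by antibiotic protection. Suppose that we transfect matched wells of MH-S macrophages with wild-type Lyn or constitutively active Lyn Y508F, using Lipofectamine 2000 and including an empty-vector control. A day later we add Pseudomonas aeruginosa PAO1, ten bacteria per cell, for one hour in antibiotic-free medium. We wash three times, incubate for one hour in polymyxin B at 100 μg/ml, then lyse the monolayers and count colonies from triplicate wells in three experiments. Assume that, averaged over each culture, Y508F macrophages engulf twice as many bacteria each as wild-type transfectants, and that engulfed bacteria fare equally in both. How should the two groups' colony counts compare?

Consider first what the macrophage goes through. It takes up lipid and DNA, spends a day making Lyn, and then meets bacteria for an hour before being washed. If active Lyn made it more likely to die or detach, its bacteria would be washed away or exposed to polymyxin, and you would undercount uptake. To erase a twofold difference, though, the Y508F wells would have to lose about half their bacteria-bearing cells relative to wild type. Both groups get the same reagent and nearly identical plasmids, and PAO1 lacks the rapidly lytic toxin ExoU. An hour at ten bacteria per cell is a modest challenge, so such a large selective loss is unlikely.

A bacterium left outside is either washed off or spends an hour in polymyxin far above its inhibitory concentration, so few should survive to dilute the difference. An engulfed one is largely sheltered, because polymyxin enters cells poorly over that time. It may be killed in the phagosome, but you have assumed the same fate in both groups, which lowers both counts by the same factor.

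At lysis that bacterium loses its shelter and could meet leftover polymyxin. Rinsing off the drug before lysis and diluting promptly, as is usual, prevents this. Any small remainder would act on both groups alike and mainly affect absolute recovery.

You should expect the Y508F wells to give about twice as many colonies as the wild-type Lyn wells. Your twofold figure is already averaged over each culture, so untransfected cells do not dilute it further. The empty-vector wells will show how much either construct changes uptake from baseline.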